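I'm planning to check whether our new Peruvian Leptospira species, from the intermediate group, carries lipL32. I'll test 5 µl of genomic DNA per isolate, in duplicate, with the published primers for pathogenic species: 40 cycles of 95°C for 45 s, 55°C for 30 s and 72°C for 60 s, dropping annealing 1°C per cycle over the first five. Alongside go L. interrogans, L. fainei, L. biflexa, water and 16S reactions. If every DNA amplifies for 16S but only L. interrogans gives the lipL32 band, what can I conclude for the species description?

You could conclude only that lipL32 was not amplified with these primers under these conditions. I wouldn't write that the gene is absent, because it is probably there.

The primers were designed around pathogenic species, and intermediate leptospires carry a more divergent lipL32. A few mismatches, especially near a 3′ end, can stop amplification even with 40 cycles and a modest touchdown. Do the controls cover that? The 16S reaction shows that the DNA is amplifiable, and L. interrogans shows that the primers work on a matching target, but neither tests a divergent copy. L. biflexa lacks the gene, so it should be blank anyway. The telling one is L. fainei, an intermediate that has a lipL32 homologue. If that is blank too, the assay is missing the very kind of gene you want to find.

I'd try degenerate primers against conserved regions and sequence the product, or search a genome sequence directly. An anti-LipL32 immunoblot would also help, since protein epitopes often survive DNA changes that defeat primers.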